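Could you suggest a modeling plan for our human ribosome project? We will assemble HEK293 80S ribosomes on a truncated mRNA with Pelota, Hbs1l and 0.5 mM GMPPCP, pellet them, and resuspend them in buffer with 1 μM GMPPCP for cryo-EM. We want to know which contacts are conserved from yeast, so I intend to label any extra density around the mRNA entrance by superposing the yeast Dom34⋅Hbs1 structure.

Before you superpose anything, list each reagent at the highest concentration your ribosomes will meet. For GMPPCP that is 0.5 mM, 500 times the final figure. Rabbit ribosomes prepared this way can show GMPPCP-like density at the latch between h18, h34 and uS3, despite the dilution. That is anecdotal, and human ribosomes may or may not do the same, but checking is cheap. The yeast overlay alone would steer you toward the Hbs1 N-terminal domain, whose contact is absent from those rabbit maps.

First build Pelota's β3′-β4′ loop, since it enters the channel. Use homology for whatever has a protein fold or joins a modeled chain. For compact, isolated density, try GMPPCP first.

A co-purified nucleotide could fit just as well, so compare vacant-channel maps made with and without GMPPCP if you have them, matching resolution and bound factors. Density that fades without the reagent supports the assignment.

If the fit is poor or the density persists, try other candidates or leave it unmodeled. Otherwise, report a probable reconstitution artifact, give the assembly concentration, and exclude it from your conserved contacts.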